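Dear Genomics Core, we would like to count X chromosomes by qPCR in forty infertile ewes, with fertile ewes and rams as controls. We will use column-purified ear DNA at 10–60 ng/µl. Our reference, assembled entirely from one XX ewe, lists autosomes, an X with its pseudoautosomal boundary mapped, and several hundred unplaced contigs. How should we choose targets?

The spread in concentration needn't trouble you, since purified DNA is easily diluted to a common input and each sample gets its own autosomal reference.

We did pause over choosing targets by label from an assembly with no Y. Sequence that has nowhere proper to go can be joined to other chromosomes, so a male's assembly may carry megabases of Y within its X. An assay placed there would find no copies in a normal female. That requires Y DNA in the starting material, however, and your reference animal had none to misplace.

You can therefore choose by coordinates. Send us three well-spaced, single-copy X targets outside the pseudoautosomal region, plus an autosomal reference. We will check efficiencies as usual and run triplicates. After normalisation, fertile ewes should amplify about one cycle before rams, and a ewe with a single X should group with the rams.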